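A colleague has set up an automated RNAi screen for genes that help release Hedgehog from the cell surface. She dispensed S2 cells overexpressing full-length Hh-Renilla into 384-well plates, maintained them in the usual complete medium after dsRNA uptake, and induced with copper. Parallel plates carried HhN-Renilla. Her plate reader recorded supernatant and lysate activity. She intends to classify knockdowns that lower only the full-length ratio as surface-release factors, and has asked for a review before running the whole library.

A lysate luciferase reading counts uncleaved precursor together with mature Hedgehog. Cleavage requires cholesterol, which S2 cells cannot make and serum may undersupply during overexpression. A low ratio in these wells could therefore mean that protein is waiting in the endoplasmic reticulum. The HhN plates cannot exclude this, because HhN needs no cleavage.

She should add water-dispersible cholesterol to all plates once dsRNA uptake is complete and keep it present through induction, starting at 1× (4 µL of 250× stock per mL). First she should test 0, 0.5×, 1× and 2× on the screen's own schedule, ideally with a carrier control, pooling wells for signalling-domain blots. The right dose is the lowest at which f = processed/(processed + precursor) plateaus with healthy cells. Relieving a shortage should improve full-length cleavage and secretion without boosting HhN secretion.

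Hits should also be blotted, since a knockdown that lowers f may be acting on maturation. Even with normal cleavage, a selective hit needs further evidence to place it at the surface, because the two reporters traffic differently.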